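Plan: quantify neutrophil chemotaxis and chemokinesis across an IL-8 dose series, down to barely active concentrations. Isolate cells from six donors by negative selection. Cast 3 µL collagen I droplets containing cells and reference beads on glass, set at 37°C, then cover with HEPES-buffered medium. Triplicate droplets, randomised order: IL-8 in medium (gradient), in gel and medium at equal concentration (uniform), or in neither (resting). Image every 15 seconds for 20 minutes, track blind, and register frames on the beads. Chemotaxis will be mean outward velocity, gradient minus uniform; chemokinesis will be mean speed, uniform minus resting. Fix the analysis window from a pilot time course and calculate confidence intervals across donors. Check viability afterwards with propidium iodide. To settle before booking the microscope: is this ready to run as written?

Both readouts depend on the uniform droplets, so let us ask whether they could mislead us while beads and viability look fine. Stage drift is handled by registration. Gel swelling and outward spreading from the droplet geometry should largely subtract out. Diffusion also seems workable, since IL-8 should travel roughly half a millimetre in 20 minutes, and the pilot will locate the useful window.

The harder question is whether equal starting concentrations stay equal. Neutrophils bind, internalise and degrade IL-8. As a rough estimate, two million cells per millilitre with 50,000 receptors each provide about 0.2 nM of binding sites. That is negligible at high doses but comparable to barely active ones, and receptor recycling allows continued removal. While the gel sets at 37°C, the cells have only 3 µL to draw on. When we add fresh medium, IL-8 may therefore be higher outside than inside, and continued uptake can maintain that difference.

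Our uniform control would then contain an outward gradient. Subtracting it would remove real chemotaxis, while the reduced internal concentration would understate chemokinesis. Both dose curves could shift, and beads and propidium iodide would reveal nothing. Cell density is not stated, so we cannot dismiss this.

Those cells also meet IL-8 earlier than the gradient cells and may partly adapt. That makes our chemokinesis a measure of sustained stimulation, but adaptation alone should not create outward movement. Adsorption to plastic could also reduce low doses, although ordinary carrier protein in the medium would cover that.

We should make one addition before the full booking: extend the pilot to low-dose uniform droplets at the planned cell density and several dilutions. We would then use a density at which their unsubtracted outward velocity is near zero and further dilution no longer changes speed. I am fairly confident about the upper doses, but depletion is a credible risk at the lowest ones, with its size quite uncertain.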